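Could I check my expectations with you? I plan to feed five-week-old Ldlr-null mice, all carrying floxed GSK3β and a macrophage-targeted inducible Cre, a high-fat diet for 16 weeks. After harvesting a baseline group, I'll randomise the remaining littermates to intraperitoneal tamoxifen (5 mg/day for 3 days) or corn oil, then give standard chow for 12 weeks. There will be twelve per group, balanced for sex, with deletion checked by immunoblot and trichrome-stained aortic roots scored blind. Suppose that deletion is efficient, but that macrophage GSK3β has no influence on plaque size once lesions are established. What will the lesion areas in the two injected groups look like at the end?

If deletion does nothing to established plaques, the only remaining systematic difference between your groups is the tamoxifen itself. That deserves a moment, because it acts on oestrogen receptors, can lower plasma cholesterol and can slow lesion development with sustained dosing, and your oil controls never receive it.

Could three injections do that here? The dose is high and oil releases it slowly, so I'd allow for roughly a few weeks of exposure, with some transient change in lipids and body weight. To alter your endpoint, though, that pulse would have to remove an appreciable share of plaque built over 16 weeks, or prevent substantial further growth. It arrives just as the switch to chow sharply lowers cholesterol in both groups, leaving little growth to prevent. Established root lesions also shrink slowly, since much of their area is matrix and necrotic core, and most of your 12 weeks will pass after the drug has cleared. Any lasting effect should be small beside the variation between mice, which is often roughly 20 to 30 percent.

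Both groups should retain substantial plaques, probably near baseline size or somewhat larger, and more collagen-rich on trichrome. Females may have larger root lesions, but you have balanced for that. I expect the tamoxifen and corn oil groups to have about the same mean lesion area, with broadly overlapping values, despite efficient deletion on the immunoblot.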